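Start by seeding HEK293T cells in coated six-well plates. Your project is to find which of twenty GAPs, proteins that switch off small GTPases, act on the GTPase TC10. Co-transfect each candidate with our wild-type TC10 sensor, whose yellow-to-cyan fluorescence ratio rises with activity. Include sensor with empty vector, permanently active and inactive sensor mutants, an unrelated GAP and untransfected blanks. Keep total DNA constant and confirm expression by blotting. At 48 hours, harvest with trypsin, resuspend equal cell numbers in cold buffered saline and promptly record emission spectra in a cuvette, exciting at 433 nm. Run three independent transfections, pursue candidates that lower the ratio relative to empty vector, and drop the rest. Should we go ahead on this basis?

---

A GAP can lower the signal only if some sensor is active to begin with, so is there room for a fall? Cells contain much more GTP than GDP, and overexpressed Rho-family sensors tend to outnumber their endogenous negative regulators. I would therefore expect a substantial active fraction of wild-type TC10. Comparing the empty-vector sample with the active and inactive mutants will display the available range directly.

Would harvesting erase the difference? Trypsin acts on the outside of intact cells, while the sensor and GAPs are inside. Yet the attachments it cuts send signals inward to Rho-family GTPases, so the activity I expect in the dish may not survive to the cuvette. Would identical handling protect the comparison? Not if harvesting switches the sensor off, because a GAP cannot lower a signal already at its floor. The inactive mutant would then merely document an uninformative screen.

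I could argue for detachment moving a GTPase either way, so logic supplies only the worry. The answer comes from limited experimental evidence on the TC10 sensor, which has been found to go from near its maximum to baseline when these cells are trypsinized. Whether lost adhesion or another action of trypsin is responsible remains unclear.

No, I would change the readout and measure the monolayers in place on coated plates suitable for reading from below. Before committing twenty candidates, run a small pilot with the wild-type sensor and both mutants, attached and trypsinized, to confirm where the starting signal lies. I am quite sure the present plan risks discarding real GAPs.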